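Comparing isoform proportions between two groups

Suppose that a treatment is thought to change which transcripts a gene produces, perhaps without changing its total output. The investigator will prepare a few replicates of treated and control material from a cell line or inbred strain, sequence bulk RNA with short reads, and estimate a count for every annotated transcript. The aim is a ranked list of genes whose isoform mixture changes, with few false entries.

Reads compatible with several isoforms add variance to transcript counts. Dividing by each transcript's quantification overdispersion restores the usual mean-variance trend, but the right input depends on the test.

Run Salmon with 100 Gibbs resamples per sample, import with catchSalmon, and calculate `catch$counts / catch$annotation$Overdispersion`. Filter, normalize, and apply edgeR's glmQLFit followed by diffSplice. In simulated mouse data with low variability and twofold changes, this pipeline ranks best and controls the false discovery rate (FDR). How much it owes to division remains open.

Under those conditions, division also controls DEXSeq's gene-level FDR, although its transcript tests stay too liberal. It worsens satuRn's rankings, so satuRn should receive raw estimates. DRIMSeq gives excessive FDR either way and should be avoided.

Findings vary among laboratories. Simulate several read sets with known switches and unchanged genes, matching your design, and compare edgeR with any rival on both inputs. Adopt the most powerful option that controls FDR, staying with edgeR on divided counts when differences are within the scatter between runs.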